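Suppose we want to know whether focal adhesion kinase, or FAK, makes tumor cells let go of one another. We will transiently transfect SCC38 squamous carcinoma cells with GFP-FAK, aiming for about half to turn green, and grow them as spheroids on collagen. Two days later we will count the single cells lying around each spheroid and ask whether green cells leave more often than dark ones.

That comparison will give you the answer backwards. These spheroids shed while mock-transfected ones do not, but most departing cells are dark. A construct that promotes detachment therefore looks protective, probably because green cells influence their neighbors.

So grow separate GFP-only spheroids with every transfection, matched for size and transfection efficiency. Divide detached cells by cells counted, then subtract the GFP-only fraction from the GFP-FAK fraction. Do this for all cells, for green against green, and for dark against dark. Report the overall effect first, and then say which cells carry it.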